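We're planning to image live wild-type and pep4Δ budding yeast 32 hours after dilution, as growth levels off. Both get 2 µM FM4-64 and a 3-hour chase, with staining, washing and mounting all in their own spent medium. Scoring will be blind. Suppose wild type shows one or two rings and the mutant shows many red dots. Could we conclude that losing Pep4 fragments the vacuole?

The usual objection is that an osmotic shift fragments vacuoles, but your cells never leave their own medium.

My concern is that an impaired strain gets one look, at a time sufficient for the healthy one. Whenever subjects move at different speeds, such a cutoff makes the stragglers look unable to reach the end state. Normal mouse brain slices infected with prions seem to escape neuron loss if examined on a schedule adapted from slices that overproduce prion protein. They lose neurons weeks later.

Your end state is a labelled rim, and the dots may be dye heading towards an intact vacuole. You would overestimate fragmentation, so that image wouldn't support your conclusion.

Early stationary phase stretches the wild-type chase from half an hour to about 3 hours, and pep4Δ, like atg15Δ, often still has dye in transit then. Establish its chase separately, trying 4 and 5 hours, with wild type at the longer chase as a control. Offset the pulses so that everything is imaged at 32 hours. Longer chases aren't proven to clear the dots, so claim fragmentation only if transmitted light or a validated independent marker shows it too.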